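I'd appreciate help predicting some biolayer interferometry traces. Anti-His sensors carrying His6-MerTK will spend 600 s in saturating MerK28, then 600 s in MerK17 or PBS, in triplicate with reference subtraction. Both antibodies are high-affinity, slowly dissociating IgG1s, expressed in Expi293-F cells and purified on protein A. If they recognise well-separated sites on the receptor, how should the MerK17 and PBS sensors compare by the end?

Let's sketch the trace: we get one rise as MerTK loads, then another as MerK28 fills its site. Now suppose the last step wrongly suggests competition, although replicates agree and references look clean. What could we have missed?

We might suspect the order of addition. MerK28, bound first, could cover the other site with its bulk or hold the receptor in a shape that MerK17 cannot recognise, and reference subtraction would reveal neither. To erase the second signal, though, it would have to obstruct nearly every receptor for ten minutes. MerTK has an extended, multidomain extracellular region, IgGs have flexible hinges, and we are assuming well-separated sites. Somewhat slower binding is plausible, but complete blocking is unlikely. Reversing the order would be a useful follow-up to an unexpectedly flat trace.

Working further back, we could lose MerTK from the anti-His surface, taking MerK28 with it. We would need to lose most of it to hide a second antibody's binding, whereas drift over this period is usually modest. The PBS sensors would also show such a loss plainly.

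So we should expect the MerK17 sensors to finish clearly above the PBS sensors. Both sets should overlap through the MerK28 step. The PBS traces should then stay nearly flat or decline slightly, while the MerK17 traces rise again towards a higher plateau, though the two antibody steps need not be equal. That gap indicates simultaneous binding and places the antibodies in different epitope bins.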